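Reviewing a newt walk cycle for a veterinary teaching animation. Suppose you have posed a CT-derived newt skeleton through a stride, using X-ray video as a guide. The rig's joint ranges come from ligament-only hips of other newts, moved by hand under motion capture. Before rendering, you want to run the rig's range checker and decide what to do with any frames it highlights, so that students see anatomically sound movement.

The tempting fix is to clamp every highlighted frame, but that may remove normal movement. Hip extension in at least one walking fire salamander reads some 20° beyond pooled cadaver hips from other individuals. It is unsettled whether this is true motion or a measurement offset. Newts may not show it, and other animals reportedly tend to stay within cadaver ranges, so investigate your own mismatch.

1. Inspect the bones. Reject poses in which they pass through each other or the joint comes apart.

2. Audit the reference. Pool several cadavers and screen for leftover muscle and thinly sampled movements. Do this before using their spread as a tolerance, since one unusually tight hip can supply most of it.

3. Confirm that the axis definitions match, then plot all three rotations together. This helps show whether the gap is more than Euler-angle distortion. Look near toe-off too, where the salamander's combined hip rotations also fall outside.

4. Compare each end of the swing. Total excursions can agree while both endpoints sit farther toward extension.

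5. Check alignment before loosening the rig or pushing cadavers harder. This is the key step, because matching definitions cannot guarantee matching placement of the pelvic frame. Give a colleague the existing scans, without your solution. Have them redo the pelvic registration and any X-ray alignment for the highlighted pose and the closest cadaver pose.

6. Recalculate the excess, using the disagreement between attempts as the repeat error. If the excess is gone or within that error, it is no evidence against either the animation or the range.

7. If it survives, try comparing your cycle with complete strides from living newts.

Rework the cycle if it lies far more than 20° outside the pooled, screened range. For a gap near 20°, keep the frames unclamped and marked as unconfirmed while you run these checks.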